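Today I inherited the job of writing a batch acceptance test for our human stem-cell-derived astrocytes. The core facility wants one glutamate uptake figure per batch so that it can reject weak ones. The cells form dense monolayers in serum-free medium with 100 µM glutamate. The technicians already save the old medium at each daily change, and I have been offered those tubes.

Would a weak batch ever fail? Astrocyte-like glioblastoma cells can strip this much glutamate in about 3 hours, leaving almost none for the remaining 21. If our good batches match that, one working at quarter speed would still finish overnight and pass. I need the initial slope. Reports are inconsistent and our cells are different, so I will pilot collections at 0, 30, 60, 120 and 180 minutes beside cell-free blanks. The score will be the blank-corrected hourly fall, times volume, divided by protein, using only linear points comfortably above the assay floor.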